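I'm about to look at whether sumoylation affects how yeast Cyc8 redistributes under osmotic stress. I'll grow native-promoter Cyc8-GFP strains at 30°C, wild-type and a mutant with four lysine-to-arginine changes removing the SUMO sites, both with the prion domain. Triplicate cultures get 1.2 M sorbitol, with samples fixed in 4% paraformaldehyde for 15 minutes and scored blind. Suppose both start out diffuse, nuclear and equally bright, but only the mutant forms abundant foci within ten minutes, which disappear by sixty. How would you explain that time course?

Sorbitol draws water from yeast within seconds, increasing crowding and ionic strength, which can drive a protein with a prion domain to assemble. Glycerol accumulation through the HOG pathway then restores volume over tens of minutes.

The substitutions could contribute independently of SUMO, since arginine preserves charge but interacts more strongly with aromatic residues and removes other lysine modifications. However, four conservative changes in nearly a thousand residues are a small perturbation, and equal brightness, diffuse starting localisation and reversibility argue against gross misfolding. A subtler effect remains possible but is less likely than SUMO loss.

GFP can weakly self-associate, while formaldehyde can alter condensates and its buffer can change cell volume. Both strains and all time points share these treatments, so they are unlikely to manufacture foci confined to one genotype early in stress, although fixation could miss fleeting wild-type assemblies.

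The likeliest explanation is that stress-induced sumoylation normally keeps Cyc8 dispersed during acute crowding. Without those sites, Cyc8 condenses by ten minutes and disperses as the cells adapt, so clearance does not require sumoylation at those lysines. Recovery of diffuse nuclear signal with steady protein levels would distinguish dissolution from degradation. Dependence on the prion domain remains untested.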